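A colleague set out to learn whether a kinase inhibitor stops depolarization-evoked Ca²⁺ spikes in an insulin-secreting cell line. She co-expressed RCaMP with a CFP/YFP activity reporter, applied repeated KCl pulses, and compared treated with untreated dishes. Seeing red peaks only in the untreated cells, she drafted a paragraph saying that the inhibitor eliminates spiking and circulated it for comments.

Pairing a red indicator with the reporter is standard, but RCaMP's low affinity can make small spikes look absent. MIN6 cells in H89, for example, can keep spiking beneath a flat RCaMP trace.

She should prepare parallel dishes expressing RCaMP and high-affinity YC-Nano50, which must replace the activity reporter because both use CFP and YFP. After identical pulses with and without inhibitor, she should look for reversible yellow/cyan increases timed to KCl and larger than buffer-change artifacts. If these survive treatment, her paragraph should say that spikes persist undetected by RCaMP.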